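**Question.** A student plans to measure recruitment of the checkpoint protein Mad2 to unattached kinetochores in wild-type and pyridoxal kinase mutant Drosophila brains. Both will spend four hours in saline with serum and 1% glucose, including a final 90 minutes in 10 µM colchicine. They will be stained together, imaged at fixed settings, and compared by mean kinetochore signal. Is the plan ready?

**Model answer.** Technical variation in brightness is controlled by the shared staining and settings. However, the plan uses a drug to create a starting state and never verifies that state. When one group resists such a drug, a weaker stimulus can masquerade as a weaker response.

Here colchicine is meant to detach every kinetochore, and attached kinetochores shed Mad2. Surviving attachments would lower the mutant average and falsely suggest defective recruitment. The risk is real, because about 40% of mitotic cells in these glucose-treated mutants keep their spindles, while wild-type cells do not.

The student should include 1.7 mM tyrosine for both genotypes throughout, which approximately halves the resistance without detectably affecting chromosome breakage. Pyridoxal phosphate would help arrest too, but it corrects the deficiency being studied and suppresses breakage. Because tyrosine works only partly, the student should co-stain tubulin, compare only spindle-free cells, and check in those cells that tyrosine itself leaves the Mad2 signal unchanged.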